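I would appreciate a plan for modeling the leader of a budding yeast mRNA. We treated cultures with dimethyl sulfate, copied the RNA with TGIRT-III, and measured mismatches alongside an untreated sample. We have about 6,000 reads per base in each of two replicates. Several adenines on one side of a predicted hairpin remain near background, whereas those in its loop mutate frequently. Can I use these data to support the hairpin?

Ordinarily, you would count unreactive adenines as support for pairing, a reading that fails if the assay barely detects open adenines. That is a risk when TGIRT-III converts NAI adducts into mutations, since adenine can then be the weakest of the four bases. Your reagent is dimethyl sulfate, which makes a different modification. It methylates the pairing face of adenine, and TGIRT-III records that readily. You can follow the standard analysis.

1. Mask the primer sites and any positions with high untreated mutation rates, then subtract the untreated background.
2. Keep adenines and cytosines, which are the informative bases under standard dimethyl sulfate conditions.
3. Confirm that the replicates agree, and apply your normal reactivity scaling.
4. Fold the leader using those reactivities, and inspect the support along the entire stem.

There is no need to boost or discard the adenine values. Protected stem adenines beside reactive loop adenines support your hairpin. As with any probing in cells, a bound protein could also give protection, which you can examine by probing deproteinized RNA.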